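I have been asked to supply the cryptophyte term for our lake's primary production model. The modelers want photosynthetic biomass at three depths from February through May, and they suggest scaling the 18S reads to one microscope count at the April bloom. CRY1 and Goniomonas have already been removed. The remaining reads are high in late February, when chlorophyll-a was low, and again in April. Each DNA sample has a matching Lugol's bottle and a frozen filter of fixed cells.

The February read peak has no pigment behind it. Copy number or a decline in other taxa could explain that, but so could heterotrophs. Cryptophytes lacking visible chloroplasts appear to be assigned to photosynthetic genera, so they stay in the table after CRY1 and Goniomonas are gone. I might be crediting carbon fixation to consumers. Scaling to April cannot help, since the plastidic fraction changes with time. The model input must come from cells scored for plastids on every date.

1. I will check how the archive was made. I need one aliquot in Lugol's, and another fixed with Lugol, formaldehyde and thiosulfate, collected on a 0.8 µm filter within 24 hours and frozen.
2. I will count and size chloroplast-bearing cryptophytes in settling chambers. Multiplying concentration by mean cell volume and summing across taxa gives biovolume.
3. I will run CARD-FISH, an in situ hybridization with signal amplification, using CryptoB and separately a CRY1 probe, followed by DAPI. I need to verify probe specificity and that known phototrophs keep their fluorescence. Then I will record whether each labeled cell shows chloroplast autofluorescence.
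4. I will divide labeled plastidic cells by all DAPI-stained eukaryotes and multiply by total eukaryotes per milliliter. Repeating this for aplastidic cells and subtracting CRY1 estimates what excluding that lineage leaves behind.
5. I will plot plastidic biovolume by depth for the modelers to convert to carbon, showing aplastidic cells and reads separately.
6. I will compare peak dates and relative heights with chlorophyll-a, or with cryptophyte pigments if we have them.

Little is known about how widespread these hidden cells are, and their identity is inferred, so February stays an open question until I see the slides. If the archive is unusable and no monitoring counts exist, I can offer only "cryptophyte 18S relative abundance, plastidic and aplastidic combined."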